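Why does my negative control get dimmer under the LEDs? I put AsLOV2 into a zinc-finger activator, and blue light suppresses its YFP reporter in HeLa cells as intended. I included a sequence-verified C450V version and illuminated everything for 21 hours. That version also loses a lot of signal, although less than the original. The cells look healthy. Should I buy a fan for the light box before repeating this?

Check the control before the cooling. C450V cannot form the flavin adduct, but it can still switch tenfold or more when a reporter accumulates overnight, possibly through flavin photoreduction. Changing to C450A blocks the same step, and the supposedly lit-locked I532E/A536E can remain responsive too.

Your best first replacement is Q513L, in full-length phototropin numbering, which disrupts the relay to the Jα helix. Run it with C450V, your original switch and the activator without AsLOV2, both lit and dark, using your usual intensity for all 21 hours. Keep the detection range you use for the original. Measure untransfected cells for background, then work out (dark − background)/(light − background).

If C450V responds while the activator without AsLOV2 stays level, residual switching is the likely cause. If both fall, investigate heating, bleaching or phototoxicity as well.

Keep Q513L only if it gives a ratio around one and roughly the original's dark brightness, because a nonfunctional protein is also unresponsive. It may not lock every fusion, and labs report mixed results, so do run this check.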